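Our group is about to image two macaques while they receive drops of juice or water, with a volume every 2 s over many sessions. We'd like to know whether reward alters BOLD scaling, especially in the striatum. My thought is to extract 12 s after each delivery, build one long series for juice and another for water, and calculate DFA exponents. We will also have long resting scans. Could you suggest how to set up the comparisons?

The usual approach is to test each series against the resting scan as recorded, but that confounds reward with cutting and joining. In young adult humans doing visual working-memory tasks, splicing phase-locked segments generally raises the exponent over the intact run, and the task-rest gap mostly closes when rest is also segmented. For your animals and timing the effect is unsettled, so count on neither a rise nor an unchanged value.

Give juice and water equal numbers of segments, each joined in order. For a baseline, shuffle nonoverlapping 12 s pieces of rest to the same total length. Their order and gaps differ from the task's, so this baseline may retain some bias. Use quadratic DFA with windows from both ends, average each animal's fluctuation functions across sessions by region and condition, and fit the same small scales throughout.

Lead with juice versus water, which share identical processing, and follow with each against shuffled rest. Report these as condition differences for the whole brain and for every region, including the striatum.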